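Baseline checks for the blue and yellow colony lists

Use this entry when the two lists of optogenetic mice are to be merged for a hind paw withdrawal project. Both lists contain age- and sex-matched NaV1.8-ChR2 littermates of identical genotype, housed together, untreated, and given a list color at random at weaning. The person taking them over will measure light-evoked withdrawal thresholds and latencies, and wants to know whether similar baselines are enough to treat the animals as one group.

Most people would start with a brief-pulse series, and here that is the right choice. Pulses mislead when they are used to declare different lines equivalent: nociceptor and all-afferent ChR2 mice differ only modestly under pulses, yet under slow ramps the former withdraw consistently and the latter are much later on some trials. These lists are random samples of one line. They have no systematic difference in either the afferents activated or their light sensitivity.

1. Acclimate each mouse and aim the mounted blue source at a stationary paw, so that light delivery is steady.
2. Give five 100 ms pulses at each of five intensities, which locates the 50% withdrawal threshold.
3. Give three pulses at each step above threshold and time responses automatically, to obtain the intensity-latency relationship.
4. Summarize threshold and typical latency by mouse, because repeated trials are not independent replicates.
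5. Record the baselines and merge the lists, since the colors mark no biological difference.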